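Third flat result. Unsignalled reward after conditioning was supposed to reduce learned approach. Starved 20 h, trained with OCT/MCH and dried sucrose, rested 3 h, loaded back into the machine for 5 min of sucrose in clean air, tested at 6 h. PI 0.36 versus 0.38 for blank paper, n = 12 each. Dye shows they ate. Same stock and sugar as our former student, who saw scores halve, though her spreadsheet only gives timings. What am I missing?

My best bet is where they get the second sucrose. In the T-maze it tends to leave memory intact, whereas in agar housing vials with no added odour it reduces learned approach. Why is unclear, but vials work even for flies trained in vials, so it is not simply a matter of leaving the training context. Ask your former student what she used if you can, then work through these in order.

1. Compare locations directly. Split one trained cohort at 3 h into sucrose or blank paper for 5 min, either in the machine or in agar vials like their starvation vials, away from the rig. Return all four groups to fresh starvation vials and test at 6 h. A drop only with sucrose in vials would identify the setting as the missing variable.
2. Residual odour could be turning the exposure into more training. Even a new odour paired with the sugar can protect the original memory, so keep the vials and papers away from all odorants. Cleaning the machine may not be enough to make it work there.
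3. Her sugar presentation may have differed. Dye shows that they ate, but says little about amount unless quantified. Match her paper loading and drying, and use the same batch for training and exposure.

Your controls are healthy, and I would not add replicates to 0.36 versus 0.38. If vials also fail, try testing at 24 h. If the drop returns, check sugar preference at test time and include a brief ordinary food control to exclude satiety.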